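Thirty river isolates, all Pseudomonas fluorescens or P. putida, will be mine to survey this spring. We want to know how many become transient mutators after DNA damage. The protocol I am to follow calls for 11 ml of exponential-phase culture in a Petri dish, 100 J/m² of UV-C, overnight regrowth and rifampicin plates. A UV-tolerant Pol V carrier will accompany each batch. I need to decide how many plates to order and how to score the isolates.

That dose will undercount responders in these species, however good my control looks. Anything flat or marginal needs another run at 5 J/m², scored as mutants per viable cell relative to no UV. I suspect the big dose kills off the mutants I'd be counting, though it could just as well stifle mutagenesis in the survivors. Five is only my first try, so isolates quiet at both doses get a wider range. Neither score tells me who has Pol V. I'll order enough plates for a second round and tally responders after that.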